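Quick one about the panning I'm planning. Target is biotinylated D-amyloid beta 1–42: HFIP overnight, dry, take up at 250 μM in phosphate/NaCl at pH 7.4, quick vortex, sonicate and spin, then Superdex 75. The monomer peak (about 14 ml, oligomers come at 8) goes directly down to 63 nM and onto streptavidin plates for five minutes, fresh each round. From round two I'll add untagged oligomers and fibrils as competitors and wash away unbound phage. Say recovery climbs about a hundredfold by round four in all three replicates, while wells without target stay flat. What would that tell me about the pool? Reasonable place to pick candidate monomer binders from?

Panning was built around folded proteins that stay in one state on the plate. Amyloid beta is disordered and self-associates, so we should ask whether we're really presenting monomer.

Could aggregates come along or form after the column? The 250 μM stock may well start aggregating, but peaks at 8 and 14 ml are widely separated. We then drop straight to 63 nM, where nucleation in five minutes should be negligible, and tether the peptide, limiting further encounters. For trace aggregates to dominate, their binders would also have to escape the soluble oligomers and fibrils from round two onward. That's unlikely.

Could those competitors dock onto our tethered peptide? Some might, but provided they're D-form and in excess, most aggregate binders will stay in solution and wash away. Streptavidin or plastic binders can't readily explain the rise either, because they would also climb in the target-free wells.

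So we'd read a hundredfold rise as real, target-dependent enrichment, probably favouring monomer, and yes, it's a reasonable pool to pick from. We'd choose sequences enriched across replicates and scarce in the blank wells, make them as D-peptides, and compare binding to natural L-amyloid beta monomer, oligomers and fibrils to establish each candidate's selectivity.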